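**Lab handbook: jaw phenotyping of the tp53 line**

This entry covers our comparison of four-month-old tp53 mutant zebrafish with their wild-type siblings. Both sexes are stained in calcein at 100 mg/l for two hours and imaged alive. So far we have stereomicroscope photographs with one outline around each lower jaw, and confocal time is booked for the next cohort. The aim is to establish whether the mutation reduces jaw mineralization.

Measure the dentary only after masking the overlying epidermis. Calcein also stains the dead caps of breeding tubercles, and p53 loss reduces tubercles, so whole-jaw outlines could make normal mutant bone look deficient.

1. Map tubercles ventrally and laterally in both sexes at every session, and log spawning. Shed caps take their signal with them within a day, and staining needs 7–14 days to return, so baseline subtraction fails.
2. Acquire stacks before and after staining, with fixed settings, a pinhole near one Airy unit and a reflection channel, to resolve surface from bone.
3. Mask each stack in orthogonal views before projecting, because skin thickness varies. Recognize caps as superficial hollow cones, since brightness cannot identify bone.
4. Select bone by landmarks away from tubercles, which may attenuate light.
5. Compute F = (mean bone − mean background) / mean fluorescent reference, then poststaining minus prestaining F, to isolate uptake.
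6. Verify genotype differences by micro-CT or histology, because this correction rests on anatomy and the bias has not been quantified.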